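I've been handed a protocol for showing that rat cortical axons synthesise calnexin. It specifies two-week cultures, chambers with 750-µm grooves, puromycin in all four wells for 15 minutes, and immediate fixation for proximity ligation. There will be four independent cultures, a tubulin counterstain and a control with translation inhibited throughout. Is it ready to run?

What I keep returning to is that a faint signal beside a strong source will be credited to the place where I see it. If tagged material can travel, a small export from the source can pass for modest production next door. Plant biologists meet this with a red reporter meant to stay in the endoplasmic reticulum. Some remains free and enters adjacent root cells, which then seem to express the gene.

Filling all four wells makes my cell bodies that strong source. Crossing the grooves in time takes only 0.83 µm/s, which fast transport can manage, although the actual route is unknown. I could overestimate axonal synthesis, and inhibiting everything wouldn't reveal it.

So it isn't ready. Somatic puromycin alone can produce axonal puncta at this distance and pulse length, and I need to control where the label goes. I'll pulse only axons, with less fluid on their side, and check that the cell bodies are virtually blank. Sister chambers will get an identical somatic pulse, with volumes reversed, to measure crossover. Axonal labelling must beat an inhibitor-pretreated axonal background, and I'll be more convinced if it beats the crossover too.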